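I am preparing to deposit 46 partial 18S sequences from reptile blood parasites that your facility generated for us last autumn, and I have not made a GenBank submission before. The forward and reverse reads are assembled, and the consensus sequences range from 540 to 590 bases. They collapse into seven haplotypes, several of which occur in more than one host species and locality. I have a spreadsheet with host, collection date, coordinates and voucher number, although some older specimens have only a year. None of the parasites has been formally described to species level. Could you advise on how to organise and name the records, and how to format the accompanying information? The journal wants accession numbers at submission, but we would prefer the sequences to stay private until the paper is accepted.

I would submit all 46 as one batch, with one record per sample, so that every host and locality stays searchable. Depositing only the seven haplotypes is also possible, but loses that detail. Use the ribosomal RNA option in the NCBI Submission Portal and request a release date about a year ahead. Accession numbers usually arrive within a few working days. The records stay private until that date or until the accessions or sequences are published, including in a preprint. You can email GenBank to extend the hold or release them on acceptance.

Prepare one FASTA file with short, unique identifiers without spaces, ideally based on your sample codes. Trim primers and poor ends, put everything in the forward orientation, and BLAST each haplotype to confirm its identity. Recheck the chromatograms wherever a haplotype rests on a single base difference. Give Sanger as the sequencing technology.

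For the organism, use the lowest rank you can support, such as Hepatozoon sp., with a unique isolate code for each sample. NCBI may append that code to the name, or add "uncultured" because the DNA came from host material. Label the haplotypes H1 to H7, matching the paper, and avoid unpublished species names.

Save your spreadsheet as tab-delimited text, with columns for Sequence_ID, organism, isolate, host, isolation_source, geo_loc_name, lat_lon, collection_date and note. The identifiers must match the FASTA exactly. Use scientific names for hosts, "Country: region, locality" for places, and decimal degrees in the form 12.34 S 45.67 E. Dates can be written as 15-Mar-2021, and a year alone is acceptable. Check that Excel has not reformatted them. Put the haplotype in the note, along with the voucher labelled as "host voucher", since specimen_voucher would imply a parasite specimen. For threatened hosts, round or omit the coordinates.

List the paper as unpublished and send the citation later. Reviewers cannot see held records, so offer the editor the FASTA file.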